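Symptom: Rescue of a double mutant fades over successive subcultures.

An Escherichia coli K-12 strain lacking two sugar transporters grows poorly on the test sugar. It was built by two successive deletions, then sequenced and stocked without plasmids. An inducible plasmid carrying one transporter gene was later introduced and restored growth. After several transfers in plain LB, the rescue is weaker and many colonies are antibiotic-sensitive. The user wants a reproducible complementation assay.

Remedy: Maintain selection. Deliberately curing a plasmid is worthwhile when a mutant could be constructed only in its presence and nobody has checked whether the null survives alone. This mutant was made and verified before the plasmid arrived, so that question is settled. The sensitive colonies point to ordinary plasmid loss. Restreak the frozen transformant on antibiotic, or transform afresh, and start each assay from a new colony. Keep antibiotic and inducer concentrations constant, and compare growth with wild type and mutant carrying empty vector in the same medium.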